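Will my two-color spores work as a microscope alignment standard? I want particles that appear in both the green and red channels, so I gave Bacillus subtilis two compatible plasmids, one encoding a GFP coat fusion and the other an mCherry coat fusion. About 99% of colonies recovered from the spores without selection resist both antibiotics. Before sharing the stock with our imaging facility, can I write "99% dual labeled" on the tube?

You can only write "99% doubly resistant." Having both markers does not mean that both proteins were made in the mother cell, matured and ended up on the spore. Even one well-retained plasmid can leave a substantial share unlit, and with two you should anticipate a mixture of dual, green-only, red-only and dark spores. Multiplying retention rates will not predict that mixture.

For a consistent standard, place both fusions in tandem at amyE as a single chromosomal copy. Put a terminator between them and preserve each gene's promoter and ribosome binding site. You will probably need longer exposures, but a single integrated fusion can label nine spores out of ten or more.

To get the number for your tube, mark a few hundred spores in brightfield, then classify each in both channels against untagged spores. Report all four classes. For n spores, the dual fraction is p = double positives / n, with standard error sqrt(p(1 − p)/n). Check separate preparations too. This advice derives from exosporium fusions in one species, so coat fusions may behave somewhat differently.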